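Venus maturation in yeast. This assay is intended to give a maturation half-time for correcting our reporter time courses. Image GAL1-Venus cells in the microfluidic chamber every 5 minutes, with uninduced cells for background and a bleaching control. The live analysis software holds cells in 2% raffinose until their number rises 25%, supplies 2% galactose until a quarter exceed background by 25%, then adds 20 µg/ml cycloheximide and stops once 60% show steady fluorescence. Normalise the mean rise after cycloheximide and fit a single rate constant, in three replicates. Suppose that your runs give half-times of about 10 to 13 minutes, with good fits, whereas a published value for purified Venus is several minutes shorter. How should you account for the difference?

I'll follow a cell through the run. It is growing in raffinose, so GAL1 is not glucose-repressed and responds promptly to galactose. When cycloheximide arrives, induction is still young and the cell holds plenty of recently made, dark Venus. Translation stops, but those molecules go on folding, cyclising and oxidising, which needs oxygen and no new protein. Over the next hour the cell should remain intact, and with Venus stable and bleaching checked, the rise should reflect that pool maturing.

My first doubt is whether translation stops quickly enough. Continued synthesis would prolong the rise, and explaining the whole gap would take a delay of several minutes or substantial leakage. Cycloheximide at 20 µg/ml acts quickly in ordinary sensitive yeast, and microfluidic exchange is normally fast. I would expect an error of perhaps a minute, while sustained leakage would show as upward drift instead of a plateau.

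I also wonder whether the cell runs short of oxygen. That would slow maturation, but a thin layer of cells perfused with aerated medium is unlikely to become hypoxic enough to matter.

Then I consider what the purified molecule experiences. Such measurements commonly follow refolding or reoxidation of previously matured protein in a chosen buffer, often at 37 °C. A new chain in yeast, typically at 30 °C, must complete all its remaining steps in the cytoplasm. I would check the published conditions, but differences in temperature and in the steps being timed could easily account for several minutes.

I would therefore treat 10 to 13 minutes as the effective maturation half-time in these cells, and attribute the gap to the different conditions and processes measured. For reporter time courses under the same conditions, I would use the measured rate constant, roughly 0.05 to 0.07 per minute, without adjusting it towards the purified value.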